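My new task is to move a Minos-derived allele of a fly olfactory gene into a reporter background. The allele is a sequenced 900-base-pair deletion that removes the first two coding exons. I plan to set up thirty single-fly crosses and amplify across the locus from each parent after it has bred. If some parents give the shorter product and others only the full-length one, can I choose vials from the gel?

Band size misleads when it is taken as proof that a Minos excision restored gene function, because a fully excised line with intact coding sequence can still lack protein. Am I making that inference? I am following a known deletion through crosses, with no new excision and no revertant to certify. The missing DNA lies between my primers, which is exactly what PCR reports on.

I will include the original deletion stock, wild type and a water blank, then keep the vials whose parent gives a product 900 base pairs shorter.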